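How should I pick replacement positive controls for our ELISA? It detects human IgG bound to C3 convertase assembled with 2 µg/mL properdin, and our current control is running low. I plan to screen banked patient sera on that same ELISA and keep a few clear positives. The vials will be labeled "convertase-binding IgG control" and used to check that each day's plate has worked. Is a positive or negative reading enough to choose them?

Yes, your screen is enough.

A positive result in this ELISA misleads when someone takes it to mean that the antibody stabilizes the convertase independently of properdin. Most sera that stabilize only under properdin blockade still bind at 2 µg/mL, because that amount reduces their binding only partly. Assigning a subtype therefore takes hemolytic assays with and without blockade.

Your label claims only binding, and you will use the sera under the very conditions in which you select them. A properdin-inhibited serum with a clear, repeatable signal will show that a plate has worked just as well as an independent one.

I would proceed as follows.

1. Shortlist sera with enough volume to last, and check that their consent covers use as laboratory controls.
2. Run them in duplicate under your normal protocol, keeping the usual serum dilution and 2 µg/mL properdin. Include blanks, negative sera and the outgoing control.
3. Run C3b-only wells alongside and subtract their signal, so that you select for binding to the assembled convertase.
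4. Apply your established positivity cutoff. Keep sera that lie comfortably above it without saturating the reader. A moderate positive is a useful companion to a strong one, since it reveals a loss of sensitivity more readily.
5. Repeat the finalists on several days, and discard any that drift across the cutoff.
6. Divide the chosen sera into single-use aliquots and store them at −80 °C. Check a thawed aliquot before committing to the lot.
7. Set an acceptance range for each from repeated runs, overlapping with the old control while you still have some. Record the dilution and properdin concentration with that range.

Choose the two or three most reproducible positives, label them as you proposed, and put them into routine use.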